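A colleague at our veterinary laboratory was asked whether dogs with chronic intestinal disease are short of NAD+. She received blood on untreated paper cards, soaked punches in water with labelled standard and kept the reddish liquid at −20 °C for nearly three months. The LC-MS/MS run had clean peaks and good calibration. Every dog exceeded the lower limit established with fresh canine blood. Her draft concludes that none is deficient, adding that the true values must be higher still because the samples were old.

The red colour of those tubes matters most. It shows that protein left the paper, so active enzymes may have gone into the freezer too. NAD+ does decline on a card, but in a frozen water eluate it can double or more, probably through conversion of related metabolites. Her results are therefore not minimum values. A dog whose spot yielded 60% of its NAD+ would, after a 2.5-fold rise, read at 150% of its true level.

She should withdraw the conclusion. Good calibration cannot detect this change, late solvent cannot undo it, and it varies too much to divide out.

She needs new samples, unless she has spare spots with validated storage. She should use guanidinium-coated cards, refrigerate them and elute promptly with labelled standard, then either inject at once or mix in two volumes of acetonitrile before freezing.

The effect's size in dogs is unknown. Using several animals, she should check cards and extracts separately, requiring 100 × stored/initial concentration to lie within 85–115%, and compare with immediately extracted blood.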